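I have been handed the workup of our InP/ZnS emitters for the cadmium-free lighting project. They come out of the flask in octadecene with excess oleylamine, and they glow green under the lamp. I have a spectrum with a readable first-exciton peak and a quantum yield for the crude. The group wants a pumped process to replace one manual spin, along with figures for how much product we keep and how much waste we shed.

Most people would first add ethanol and try to catch the precipitate on a packed bed. But those agglomerates do not adhere by themselves, and ethanol leaves less oil on the packing. I need that oil. Under methanol it remains a separate liquid, spreads over hydrophobic beads with help from oleylamine, and keeps the dots in a film I can wash.

The evidence comes from one CdSe/ZnS formulation, so InP is untested. I will shake crude and beads with each candidate solvent under ultraviolet light, looking for glowing coated beads rather than flocs or floating droplets. Any solvent that dissolves my crude completely is out.

If methanol passes, this is my plan.

1. I will pack nonporous, octadecyl-silanized glass beads of 70–110 μm.
2. I will inject a dye pulse and take VE as the volume that brings out 99.5% of its integrated signal.
3. After conditioning with methanol, I will feed crude and methanol together, starting at 2 mL of crude per 24 mL column and at most 10 mL/min. The glow should stay within three quarters of the bed. Leakage means checking wetting and loading less.
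4. I will wash with about 2 VE of methanol.
5. Only then will I use about 0.5 VE of ethanol, which extracts more strongly, cutting it short if dots emerge.
6. I will elute with hexane and keep the fluorescent fraction.

My recovery is product absorbance times volume over feed absorbance times volume, using dilution-corrected first-exciton peaks. My removal is the waste residue mass, after drying overnight at 100 °C, over the crude mass. I will also recheck quantum yield and measure leftover ligands by gas chromatography.

If the method transfers, I can hope to keep about four fifths of the dots, with purity and solvent use resembling one manual precipitation.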